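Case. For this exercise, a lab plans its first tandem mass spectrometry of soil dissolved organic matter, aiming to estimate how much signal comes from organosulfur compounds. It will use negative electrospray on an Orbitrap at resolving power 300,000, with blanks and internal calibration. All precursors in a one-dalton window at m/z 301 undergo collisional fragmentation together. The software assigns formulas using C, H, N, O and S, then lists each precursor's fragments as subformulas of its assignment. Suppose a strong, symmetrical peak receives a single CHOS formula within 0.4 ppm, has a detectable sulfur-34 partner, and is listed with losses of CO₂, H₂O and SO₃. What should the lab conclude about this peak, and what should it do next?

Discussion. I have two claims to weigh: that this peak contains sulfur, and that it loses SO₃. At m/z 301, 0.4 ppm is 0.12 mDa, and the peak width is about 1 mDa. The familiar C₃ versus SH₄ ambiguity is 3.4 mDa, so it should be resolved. But what could sit inside that millidalton? The software tried only five elements, so I can test an example outside them. C₁₂H₁₃O₇S⁻ lies at 301.0387, C₁₅H₁₀ClN₂O₃⁻ at 301.0385, and C₁₄H₁₀N₂O₄P⁻ at 301.0384. A blend of these would look symmetrical, could fit the sulfur formula within 0.4 ppm, and would still have a sulfur-34 partner. I do not know that such ions are present, but nothing reported excludes them, and blanks would not reveal them if they came from the soil.

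The fragment list cannot reassure me, because it was filtered to agree with the formula. Any loss containing phosphorus, chlorine or fluorine has already been removed. The SO₃ entry fits sulfur, although a shared isolation window leaves its parent uncertain.

So I would accept that the peak contains sulfur, while treating its full intensity as an upper limit on its organosulfur signal. The lab should return to the raw spectrum, calculate all precursor minus fragment differences, and compare them with a broad loss list containing P, Cl and F, starting near 0.2 mDa tolerance. I would include decoy losses to measure accidental matching. Repeated matches beyond chance that contradict the CHOS formula would mean reporting the peak as possibly mixed and repeating its assignment with the extra elements.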